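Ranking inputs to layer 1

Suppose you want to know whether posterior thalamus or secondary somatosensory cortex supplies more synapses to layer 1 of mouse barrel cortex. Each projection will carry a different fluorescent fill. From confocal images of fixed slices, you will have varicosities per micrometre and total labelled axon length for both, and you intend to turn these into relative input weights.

1. Write each input as varicosity density × total length × p/s. Here p is the proportion of varicosities bearing synapses, and s is the proportion of presynaptic sites seen optically. Plain counts include empty swellings, even large ones, and omit synapses between swellings.
2. Give each pathway its own p, since a shared factor hides any unequal bias. Start near 0.63 for the cortical axons, though that rests on little data. Posterior thalamic swellings here are mostly synaptic when defined by electron microscopy (EM), but labs' results differ, and whether pathway or method explains the gap is unknown.
3. Give each its own s too. Across layers, perhaps a quarter of posterior thalamic synapses lie between swellings.
4. Vary all four fractions widely to see whether the ranking can flip.
5. If it can, register both channels to volume EM and score swellings and shafts by identical rules, so that the calibrations are comparable. Calculate the weights from those measurements.
6. With a stable ranking, or without EM, present the uncorrected densities alongside the span of possible weights.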